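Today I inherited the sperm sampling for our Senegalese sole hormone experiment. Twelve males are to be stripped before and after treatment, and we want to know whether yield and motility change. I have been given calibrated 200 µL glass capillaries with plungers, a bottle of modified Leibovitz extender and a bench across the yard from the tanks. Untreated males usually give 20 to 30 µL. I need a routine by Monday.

The natural first move is to fill a dry capillary with the cleanest milt, read it and dilute at the bench. But I cannot realistically exclude urine from sole milt, and it apparently activates sperm by altering osmolality and pH. I would be losing motility all the way across the yard, and rejecting drops would spoil my yield figures too.

So the extender has to be waiting in the capillary. I will load 80 µL, four times my low estimate, with no air gap at the tip. After massaging the testes and pressing towards the pore, I will pull in each drop as it forms, urine and all, then immediately mix gently in a microtube. Spare loaded capillaries will cover larger yields.

Measuring comes next. A total of 110 µL would mean 30 µL of milt, needing 40 µL more extender to reach four to one. Tubes will travel over ice, and I will promptly take three motility readings, each 30 seconds after seawater activation. Both sampling rounds must follow the same timing.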